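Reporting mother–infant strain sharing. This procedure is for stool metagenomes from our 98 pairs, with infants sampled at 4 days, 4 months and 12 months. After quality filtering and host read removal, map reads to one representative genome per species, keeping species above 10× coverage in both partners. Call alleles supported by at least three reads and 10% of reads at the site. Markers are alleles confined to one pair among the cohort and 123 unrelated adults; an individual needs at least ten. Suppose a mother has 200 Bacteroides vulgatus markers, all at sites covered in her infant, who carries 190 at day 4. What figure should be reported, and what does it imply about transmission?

A maternal B. vulgatus cell reaching the newborn endures a spell in air, which Bacteroides can tolerate, then passage through a weakly acidic stomach into an increasingly anaerobic colon. There it can divide within hours. Four days allows almost no mutation at 200 particular sites, and death after stool collection leaves its alleles readable.

It might merely be passing through. However, 10× coverage of a roughly 5 Mb genome requires 50 Mb of sequence, around 1% of a typical metagenome. A small swallowed inoculum is unlikely to supply that at day 4 without multiplying.

Errors or deceptively rare alleles could also create matches. At 10× coverage and a rough 0.1% rate for a specific wrong base, three matching errors occur at about one site in ten million, far too rarely to explain 190. Some markers undoubtedly exist in unsampled people, but an unrelated strain would need to carry nearly this mother's entire set while none appeared elsewhere in the panel. That could plausibly explain a few matches, but not 95%.

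The figure to report is 95% marker sharing (190 of 200) for B. vulgatus in this pair at day 4. It is strong evidence of a shared strain, most plausibly transmitted from mother to infant, although sharing alone cannot establish the route or exclude a common household source. The ten missing markers may reflect sampling depth or a minor maternal strain that did not transfer. The 4- and 12-month samples will show whether it persists.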